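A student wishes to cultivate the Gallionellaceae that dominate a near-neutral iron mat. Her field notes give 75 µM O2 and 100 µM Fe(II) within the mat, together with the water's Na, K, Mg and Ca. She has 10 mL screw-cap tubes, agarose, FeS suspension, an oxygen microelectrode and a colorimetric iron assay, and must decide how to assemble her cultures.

**1. Why would neither semisolid nor liquid medium over flat FeS serve her well?**

Semisolid medium holds cells in a band with much less oxygen and iron than this mat has. Liquid lets them sink with their oxides onto the FeS, where hardly any oxygen remains.

**2. What should she build instead?**

She needs an FeS-free shelf where cells can settle. She sets 1–2 mL of 0.5% agarose medium as a base. Tilting the tube 45°, she sets 0.5–0.8 mL of autoclaved plug mixture (1:1 FeS suspension and medium, with 1.3% agarose) on one side, leaving some base uncovered. She then adds 4 mL of liquid growth medium matched to the site's major ions, pH and alkalinity.

**3. Where must the tube match her field readings?**

It must match at the shelf. She should begin with an air headspace, since lowering that to field oxygen would probably starve the cells below. Tubes may miss the target, so she measures O2 and Fe(II) at uninoculated shelves over two weeks and adjusts plug size or liquid depth.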